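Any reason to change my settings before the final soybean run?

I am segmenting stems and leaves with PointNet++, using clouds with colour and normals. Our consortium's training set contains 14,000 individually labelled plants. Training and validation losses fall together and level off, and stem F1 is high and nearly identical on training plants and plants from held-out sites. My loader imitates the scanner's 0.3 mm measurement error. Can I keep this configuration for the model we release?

Matching coordinate jitter to scanner error is the usual choice, and its weakness is that it can be far too mild to prevent overfitting. That matters when you have only a few dozen clouds with colour and normals. There, you should also try shape-destroying noise of roughly 4-11% of plant height, which probably stops the network memorising positions.

You have 14,000 plants, however, and your held-out performance matches training. There is no sign of memorisation for stronger noise to cure. Keep your 0.3 mm setting, train the final model and evaluate it on unaltered test clouds.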